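Anyone casting microchannels would assume that a faithful copy of the mould means a good device. With a water-softening polymer composite, though, beautifully formed channels lose half their depth or more during soaking and sealing. Heat-pressing beforehand protects them, but you only see the benefit afterwards. An inspection can't vouch for steps that haven't happened yet.

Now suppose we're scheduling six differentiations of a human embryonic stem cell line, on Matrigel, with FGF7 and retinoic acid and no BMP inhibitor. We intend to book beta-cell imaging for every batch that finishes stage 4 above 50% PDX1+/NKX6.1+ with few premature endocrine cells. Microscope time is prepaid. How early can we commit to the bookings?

Notice that we would commit on the strength of an unfinished product. Whatever fails later still looks fine at that point, so the forecast runs high. Our progenitors are the open channels, induction is the sealing, and we risk paying to image almost nothing.

Cells made without BMP inhibition can be double-positive and intestinal in their gene expression at once, with dismal endocrine yield, however few differentiate prematurely. So measure CDX2 inside the double-positive gate. If it's high, try 50 ng/mL Noggin for all of stages 2–4. Don't book on low CDX2 either, because a short early course of LDN193189 gives you that without better induction. Pencil in dates when NEUROD1 and NKX2.2 appear, about three days into induction, and pay once the first batch confirms C-peptide+/NKX6.1+ cells.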